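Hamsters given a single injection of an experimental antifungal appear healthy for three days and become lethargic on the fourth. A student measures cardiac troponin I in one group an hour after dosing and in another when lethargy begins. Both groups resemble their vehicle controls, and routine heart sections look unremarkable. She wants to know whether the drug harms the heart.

Question 1. Has she excluded injury?

No. Troponin can rise while animals seem well and normalize before they sicken, though damage persists. Routine histology can miss that damage too.

Question 2. When should she sample?

She should bleed treated animals and matched controls at about 24 and 48 hours, adding 6–8 hours if possible.

Question 3. Why use both main times?

Laboratories report mixed results: troponin may fall after 36 hours or remain raised at 48. She should check the pattern in hamsters with a short time course.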